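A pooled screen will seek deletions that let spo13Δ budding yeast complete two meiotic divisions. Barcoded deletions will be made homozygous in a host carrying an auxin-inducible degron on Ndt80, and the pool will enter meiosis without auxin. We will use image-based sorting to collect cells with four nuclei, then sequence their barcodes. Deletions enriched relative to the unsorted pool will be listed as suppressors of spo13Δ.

The primary screen will be moved to a host with untagged NDT80. The uninduced degron is already a suppressor: it lowers Ndt80 about tenfold, with no need for TIR1, and gives about half of spo13Δ cells a second division. Neutral deletions would therefore fill the sorting gate. Normalizing to the input would not solve the problem, because a deletion can enhance the tag's effect while failing to rescue alone, as ama1Δ does.

For each barcode, we will divide its frequency among sorted cells by its frequency in the unsorted pool. Leading candidates will then be rebuilt individually. We will score spo13Δ and each double mutant side by side in tagged and untagged versions, and compare Ndt80 at equivalent stages using an antibody that recognizes the native protein.

Any enrichment obtained in the tagged host will be described as applying to that host. A deletion will enter the final list of independent suppressors only when it restores the second division with NDT80 untagged.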